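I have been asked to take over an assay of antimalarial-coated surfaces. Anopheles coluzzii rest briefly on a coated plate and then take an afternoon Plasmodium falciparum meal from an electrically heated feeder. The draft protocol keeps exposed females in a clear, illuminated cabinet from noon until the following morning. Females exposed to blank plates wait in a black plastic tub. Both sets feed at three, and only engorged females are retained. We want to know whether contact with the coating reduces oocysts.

The cabinet and the tub worry me. Although the drug enters through the legs, I am still counting oocysts, and females kept dark around their meal develop more of them and are more often infected. The blank group would gain infection from the tub, making even an inert coating look effective. I cannot rely on the common feeding hour or on engorgement, because the difference appears with similar meals too.

I will expose both sets to their plates under the same light. Both then get three hours of darkness, a feed under foil and about 18 hours in matching opaque tubs before normal 12:12 lighting resumes. Nobody knows which part of that period matters most, so I will match all of it. Each location will hold both groups, and I will check temperature and humidity inside the tubs.

After several feeds, I will fit binomial prevalence and negative binomial counts, with feed and cup random. I will report 100 × (1 − coated/blank) for each, together with infection levels in the blanks.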